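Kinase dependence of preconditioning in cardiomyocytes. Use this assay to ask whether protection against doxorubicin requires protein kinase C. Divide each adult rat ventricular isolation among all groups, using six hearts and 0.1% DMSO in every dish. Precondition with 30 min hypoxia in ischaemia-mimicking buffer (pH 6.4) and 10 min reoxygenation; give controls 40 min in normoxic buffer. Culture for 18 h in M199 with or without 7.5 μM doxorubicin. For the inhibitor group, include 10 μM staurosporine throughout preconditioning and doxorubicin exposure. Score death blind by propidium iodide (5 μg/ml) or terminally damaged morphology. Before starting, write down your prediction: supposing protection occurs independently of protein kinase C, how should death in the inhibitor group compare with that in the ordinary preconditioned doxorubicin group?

Let's put the two groups side by side. They share hearts, DMSO, hypoxia and doxorubicin, so we would predict equal death if staurosporine did nothing except inhibit protein kinase C. But it inhibits many kinases at nanomolar concentrations, including those supporting survival, and is a standard inducer of apoptosis at around 1 μM. We are applying ten times that for over 18 hours, to only one side of the comparison.

Could the cells tolerate it? Adult myocytes resist apoptosis better than neonatal ones, but we would need this exposure to be almost harmless in cells also facing hypoxia and doxorubicin, which is unlikely. The added death could readily match or exceed everything preconditioning saves. Our scoring won't separate the causes, because late apoptotic cells admit propidium iodide and damaged morphology counts anyway.

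We also can't assume that subtracting a staurosporine-only control would cancel the error. Losing survival signalling may amplify doxorubicin toxicity, and staurosporine may block whichever other kinases actually carry the protection.

So we predict substantially more death in the inhibitor group, probably reaching or exceeding that with doxorubicin without preconditioning, even though protection is independent of protein kinase C. That would falsely suggest dependence. We should instead use a more selective inhibitor, such as bisindolylmaleimide I at roughly 1 μM, during preconditioning and wash it out before doxorubicin. We then include inhibitor-only and inhibitor-plus-doxorubicin groups without preconditioning, and ask whether preconditioning still reduces death among inhibitor-treated cells.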